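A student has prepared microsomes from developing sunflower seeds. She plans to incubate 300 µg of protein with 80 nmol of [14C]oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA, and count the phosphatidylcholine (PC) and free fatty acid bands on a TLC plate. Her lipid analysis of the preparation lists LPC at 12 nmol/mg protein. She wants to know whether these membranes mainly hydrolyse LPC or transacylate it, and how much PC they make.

**Is 80 nmol suitable?**

No. Each tube contains 12 × 0.3 = 3.6 nmol of endogenous LPC, so she should add about 3.6 nmol. A large excess can make fatty acid the main product and hide transacylation. The threshold is unknown, so she should also try 0.5, 2 and 5 times the pool.

**Which bands represent transacylation?**

She should sum PC and diacylglycerol counts as T, because labelled diacylglycerol probably comes from new PC.

**How much PC formed?**

Approximately T/(2S) nmol formed. Here S is half the stock specific activity, because endogenous LPC dilutes the label twofold.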